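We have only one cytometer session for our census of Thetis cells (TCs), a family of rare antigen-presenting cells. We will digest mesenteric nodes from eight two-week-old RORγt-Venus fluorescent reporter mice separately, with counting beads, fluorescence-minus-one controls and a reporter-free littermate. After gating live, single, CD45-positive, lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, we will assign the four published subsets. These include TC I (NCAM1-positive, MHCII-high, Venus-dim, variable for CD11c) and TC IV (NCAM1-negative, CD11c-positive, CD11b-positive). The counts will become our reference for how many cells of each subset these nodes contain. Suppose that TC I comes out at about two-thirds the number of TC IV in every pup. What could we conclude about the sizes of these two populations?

A ratio that repeats in eight pups is hard to blame on counting noise, even for rare cells. But every pup passes through the same digestion and gates, so a systematic loss would repeat just as faithfully.

Digestion could release the subsets unequally or clip NCAM1, and beads cannot correct for either, since they only scale up what reaches the tube. Still, young nodes dissociate readily, and nothing you describe points to a harsh protease. Variable CD11c worries me less, because NCAM1 and CD11b separate these subsets without your requiring TC I to be CD11c-positive.

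The Venus gate is more troubling. Venus reports recent RORγt expression, which a cell need not maintain for life. If a TC I cell turns the gene down as it matures, its remaining Venus decays, and it slips into the negative population while still sitting in the node. TC I is already dim, so the cells you see may be only the upper part of a distribution that straddles your threshold. A brighter subset would lose far fewer. Your controls locate the background, but cannot tell you how many real TCs lie within it. If you captured nearly all TC IV, missing a third of TC I would make equal populations give exactly your result. Missing half would mean that TC I was actually a third larger.

You could therefore conclude that TC I is about two-thirds as numerous as TC IV among recovered, detectably Venus-positive cells, but not that it is the smaller population in the node. I think undercounting is likely, though I cannot say by how much. With only one session, record the Venus-negative events too, and include an independent marker such as EpCAM so you can look for matching NCAM1-positive, MHCII-high cells below the threshold. Report those separately as candidates, and enter the gated TC I count in your reference as a lower bound.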